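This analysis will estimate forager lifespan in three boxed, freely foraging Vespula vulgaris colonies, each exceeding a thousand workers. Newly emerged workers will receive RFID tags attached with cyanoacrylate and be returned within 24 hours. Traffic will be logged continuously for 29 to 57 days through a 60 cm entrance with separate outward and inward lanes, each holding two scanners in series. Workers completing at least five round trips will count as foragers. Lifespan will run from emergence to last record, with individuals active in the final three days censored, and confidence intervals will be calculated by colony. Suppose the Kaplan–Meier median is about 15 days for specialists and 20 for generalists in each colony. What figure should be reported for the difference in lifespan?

The difference will be reported as about five days in median lifespan, with specialists living about 15 days and generalists about 20, alongside the confidence intervals for each colony. It applies to workers that met the five-trip definition of a forager.

A last record necessarily precedes death, but that interval would change the comparison only if it were days longer in one group. Missed scans are very unlikely to do this. Each round trip passes four scanners, so an active forager has many chances of detection daily, and missing her final passage would usually cost minutes or hours. Some wasps may spend their last days inside, but foraging is generally the final task of a worker's life, and many die in the field. To erase the difference, specialists would routinely have to survive indoors about five days longer than generalists, without one recorded exit, in all three colonies. Short terminal stays would merely lower both medians slightly, while censoring accounts for wasps still active at the end. The five-day estimate therefore needs no adjustment.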